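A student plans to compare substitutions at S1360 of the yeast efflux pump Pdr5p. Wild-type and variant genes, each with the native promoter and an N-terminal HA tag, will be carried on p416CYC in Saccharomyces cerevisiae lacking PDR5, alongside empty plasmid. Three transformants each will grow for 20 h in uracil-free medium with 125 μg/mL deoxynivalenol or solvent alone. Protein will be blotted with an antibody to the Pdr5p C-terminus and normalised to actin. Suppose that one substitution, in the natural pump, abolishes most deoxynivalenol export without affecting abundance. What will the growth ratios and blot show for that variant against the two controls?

The pump carries an N-terminal HA tag, and tags can sometimes affect a membrane protein's folding or trafficking. Here, however, it is a short peptide on the cytosolic end, far in sequence from S1360, which lies in a transmembrane helix. Wild type and variant carry the same tag, so any modest effect is shared. To hide the difference, it would have to disable the wild-type pump or specifically rescue the variant. Neither is likely, and the comparison of wild type with empty plasmid already shows whether the tagged pump works.

The variant should therefore have a deoxynivalenol-to-solvent growth ratio well below that of wild type and close to that of empty plasmid, perhaps slightly higher because some export remains. All three should grow similarly in solvent alone. The blot should show a band of roughly 170 kDa at similar actin-normalised intensity for variant and wild type, with none for empty plasmid. Together, these results indicate a pump that is present in normal amounts but exports deoxynivalenol poorly.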